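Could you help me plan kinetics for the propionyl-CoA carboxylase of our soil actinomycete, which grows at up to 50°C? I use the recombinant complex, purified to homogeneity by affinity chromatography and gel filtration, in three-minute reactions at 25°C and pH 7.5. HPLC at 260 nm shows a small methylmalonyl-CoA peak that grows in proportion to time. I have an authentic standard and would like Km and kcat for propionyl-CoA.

Keep your HPLC assay and take initial rates straight from the product peak. That peak becomes misleading when the thioester hydrolyzes during incubation, as it can in hot crude extracts. You have pure enzyme in a brief, cool reaction, and your product accumulates steadily.

1. Calibrate with methylmalonyl-CoA in stopped reaction buffer, covering the small areas you expect.
2. Hold ATP, magnesium and bicarbonate at saturating levels. After a rough trial, choose about eight propionyl-CoA concentrations from one fifth of Km to five times Km or more.
3. Sample at 0, 1, 2 and 3 minutes, keeping conversion below about 10%. Include a blank without enzyme, and keep stopped samples cold. Inject more if the peaks are hard to integrate.
4. Confirm that doubling the enzyme doubles the slope.
5. Fit replicate rates to v = Vmax[S]/(Km + [S]) by nonlinear regression, then divide Vmax by the active-site concentration to obtain kcat.

Report both constants as values at 25°C, since they will probably differ at growth temperature.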